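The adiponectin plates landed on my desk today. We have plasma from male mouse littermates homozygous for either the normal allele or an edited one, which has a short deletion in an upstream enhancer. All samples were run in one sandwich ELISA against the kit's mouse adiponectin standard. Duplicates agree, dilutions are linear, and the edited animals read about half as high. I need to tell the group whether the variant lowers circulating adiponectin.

Do two alleles need two standards? They could if they encoded different proteins, since a detector may see captured variants unequally even when each antibody alone binds them alike. But this deletion is in an enhancer. Both groups make the same adiponectin, so there is no second protein variant to calibrate.

I will use the kit curve for every sample, apply the dilution factors and average the duplicates for each mouse. Then I will compare genotypes, accounting for litter, and report the reduction with its confidence interval.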